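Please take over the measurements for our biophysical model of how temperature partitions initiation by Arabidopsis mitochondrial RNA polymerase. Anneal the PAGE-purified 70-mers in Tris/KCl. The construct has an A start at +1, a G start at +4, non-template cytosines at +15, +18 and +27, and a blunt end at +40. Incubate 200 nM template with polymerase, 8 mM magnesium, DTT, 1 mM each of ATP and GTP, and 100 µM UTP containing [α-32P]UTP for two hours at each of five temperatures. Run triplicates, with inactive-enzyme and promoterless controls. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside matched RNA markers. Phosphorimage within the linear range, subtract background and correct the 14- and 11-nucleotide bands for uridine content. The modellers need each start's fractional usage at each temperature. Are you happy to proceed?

Before pipetting, let's map the products. Without CTP, polymerase should stop just before +15, giving 14 nucleotides from the A start and 11 from the G start. Phosphatase removes differences in 5′ phosphorylation, and the uridine correction handles unequal labelling. Different release rates need not distort the ratio either, since each completed initiation still contributes one transcript.

However, omitting a nucleotide does not make a perfect barrier. We are giving stalled polymerase two hours with millimolar purine nucleotides, during which it can misincorporate, use trace CTP, or insert U opposite the template G. Anything passing +15 next stops before +18. That gives 17 nucleotides from the A start, but the G-start transcript now runs from +4 to +17, which is exactly 14 nucleotides. It lands in or very near the band we assign to the A start.

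Would equal readthrough from both starts cancel? It would not, because both bands lose material while only the 14-nucleotide band gains any. As a rough illustration, equal usage with 20% readthrough gives 50 parts at 14 nucleotides and 40 at 11, so the A start appears to contribute 56%. Since bypass probably changes with temperature, we could produce a smooth, reproducible trend without any change in initiation. The inactive-enzyme and promoterless controls would stay clean, and markers cannot reliably distinguish two RNAs of equal length. A 17-nucleotide band would warn us, but correcting from it assumes both transcripts bypass equally.

I would proceed after one change: replace the non-template C at +18 with A, altering its partner accordingly. Readthrough then gives 26 and 23 nucleotides at the next stop, or about 40 and 37 at the end, so we can sum each start's distinct bands after uridine correction. This substitution is far enough downstream that it is unlikely to affect start selection. I am sure of the length overlap and less sure of its magnitude, but the present construct risks passing temperature-dependent readthrough to the modellers as start usage.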